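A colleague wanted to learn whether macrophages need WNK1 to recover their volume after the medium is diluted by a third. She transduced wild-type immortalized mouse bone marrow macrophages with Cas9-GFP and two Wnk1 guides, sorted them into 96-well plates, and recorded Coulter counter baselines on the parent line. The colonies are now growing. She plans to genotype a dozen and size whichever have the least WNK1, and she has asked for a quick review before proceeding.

The most useful change is to restart in a parent lacking ASC, NLRP3 or caspase-1. Her present plates are likely to hold only unedited and heterozygous cells, even if both guides cut well. WNK1 limits chloride and potassium loss and thereby restrains NLRP3, so cells that lose both copies probably undergo pyroptosis before forming colonies. Rescuing slow growers would not prevent this. A heterozygote will not serve either, since one allele still provides that restraint.

Her question concerns volume and does not require an inflammasome. She can therefore request a deficient line, or disable one of those three components herself and show that IL-1β release after LPS and nigericin is gone.

She should transduce that line with lentiviral Cas9-GFP and exon 1 guides, collect fluorescent cells, and raise 30–40 single clones. Around one in five should be null, giving her several. The probability of finding any is 1 − (1 − p)^n for n clones at frequency p, and she should revise p once genotypes arrive. Each candidate needs sequencing and a blot, with a gradient gel and an overnight transfer in the cold to accommodate this large protein.

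Her controls must be clones of the same deficient parent. She should also follow propidium iodide uptake during sizing, because a cell swelling as it dies can look like one that fails to regulate its volume.

If she later needs the pathway intact, she should expand immortalized floxed Wnk1 macrophages carrying CreERT2, induce deletion with 48 hours of 4-hydroxytamoxifen titrated by blot, and measure promptly alongside treated controls. Primary macrophages from homozygous floxed LysM-Cre mice are another option.

This advice rests on sparse evidence, and death during cloning has not been observed directly. Genotyping her existing colonies is a cheap check, but she should order the new parent now.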